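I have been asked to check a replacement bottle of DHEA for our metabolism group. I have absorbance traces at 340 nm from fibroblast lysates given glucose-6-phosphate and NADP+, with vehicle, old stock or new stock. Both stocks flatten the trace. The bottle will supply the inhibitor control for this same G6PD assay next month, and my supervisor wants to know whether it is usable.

These traces could mislead me if I were predicting FDG metabolism, since DHEA can raise oxidised FDG in cells while G6PD knockdown lowers it. Labs differ on that, so it would need checking with FDG-6-phosphate and knockdowns.

But this bottle is destined for the same glucose-6-phosphate assay, so my measurement answers the question directly. I will take blank-corrected initial slopes and calculate percentage inhibition as 100 × (1 − drug slope/vehicle slope). If the stocks agree within replicate scatter at equal concentration, I will approve the bottle.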